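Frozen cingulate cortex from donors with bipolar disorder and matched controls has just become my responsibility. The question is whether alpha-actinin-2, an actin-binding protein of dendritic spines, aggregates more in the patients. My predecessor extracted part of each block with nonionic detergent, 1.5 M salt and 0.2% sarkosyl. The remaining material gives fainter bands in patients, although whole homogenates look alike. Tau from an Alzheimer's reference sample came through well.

Recovering tau shows that aggregates survive, but says nothing about what else does. Such gentle extraction probably retains actinin attached normally to actin, and this signal could halve even as aggregates become more common. I will develop a more stringent extraction on spare cortex, accepting it only when the pellet has lost all detectable actin and still contains reference tau. Persistent actin means stronger washes, and vanished tau means gentler ones. That fraction will decide the comparison. For now, I can report possible loss of cytoskeleton-bound actinin, with aggregation unresolved and possibly increased.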